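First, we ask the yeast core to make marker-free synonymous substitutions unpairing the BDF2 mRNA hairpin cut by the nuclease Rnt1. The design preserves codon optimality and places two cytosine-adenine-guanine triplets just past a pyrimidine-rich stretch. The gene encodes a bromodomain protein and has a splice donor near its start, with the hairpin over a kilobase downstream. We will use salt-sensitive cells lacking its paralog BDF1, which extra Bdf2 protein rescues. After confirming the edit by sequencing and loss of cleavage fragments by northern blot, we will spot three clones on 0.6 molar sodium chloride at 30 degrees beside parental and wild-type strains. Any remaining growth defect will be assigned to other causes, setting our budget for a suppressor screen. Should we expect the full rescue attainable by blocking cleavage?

Colony growth on salt will stand in for Bdf2 protein, which depends on intact BDF2 mRNA. The northern blot, as planned, establishes only that cleavage fragments have gone. I cannot assume that every transcript spared by Rnt1 becomes a usable message, since fragments would also vanish if the RNA were lost another way.

Poor translation seems an unlikely culprit, because the protein sequence and codon optimality are preserved. There is no marker to disturb the transcript's ends, and three clones should expose a stray mutation. Residual cleavage is checked directly. None of those concerns me much.

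The new triplets are harder to dismiss. Cytosine-adenine-guanine after a pyrimidine-rich stretch is a favourable splice acceptor, and this transcript already has a donor near its start. BDF2 is also a known target of spliceosome-mediated decay, so that donor is functional. Unpairing the hairpin would leave the new acceptors exposed. They would need a suitable branch point, usually within a few dozen nucleotides upstream, and I cannot tell from this description whether one lies there. A kilobase is long for a yeast intron, but natural ones approach that length, so distance offers little protection.

If either acceptor is used, splicing would remove over a kilobase of coding sequence, including bromodomain sequence. Whether the product stayed in frame or was degraded, it would be unlikely to replace Bdf1. Sequencing would confirm the edit, the fragments would disappear, and all three clones would agree, yet rescue would be partial. The suppressor budget would then rest on a defect the edit itself introduced.

I would not count on full rescue from this design. Unintended splicing is a credible risk, although I am unsure how much RNA it would divert. Have the core choose synonymous changes that unpair the hairpin without creating acceptors, then check salt-treated cells for shortened products by reverse-transcription PCR spanning the donor and edited region before attributing any remaining defect to other causes.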